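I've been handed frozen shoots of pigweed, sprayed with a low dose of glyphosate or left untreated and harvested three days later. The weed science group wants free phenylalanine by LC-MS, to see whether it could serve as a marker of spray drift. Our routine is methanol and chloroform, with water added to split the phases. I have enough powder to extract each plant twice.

Glyphosate can raise arogenate, which turns into phenylalanine in unbuffered extracts, so my marker could be something I made in the tube. I'll split the phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper layer, and redissolve it in 80% methanol with 1 mM NaOH. Arogenate also gives phenylalanine ions inside the spectrometer, so I need zwitterionic HILIC, integrating only the peak at my standard's retention time. I don't know the bias in pigweed, so the spare powder gets the water routine. More phenylalanine and less arogenate there would indicate conversion.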